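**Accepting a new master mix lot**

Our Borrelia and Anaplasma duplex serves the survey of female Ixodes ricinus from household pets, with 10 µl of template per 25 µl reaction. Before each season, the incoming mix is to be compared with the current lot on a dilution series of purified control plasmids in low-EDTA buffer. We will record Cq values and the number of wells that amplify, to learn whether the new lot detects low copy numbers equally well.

1. Use the usual 10 µl of template. Extracts of pet-derived ticks can shut down detection at this volume, and because results differ between labs, survey negatives get their own spike check. This comparison uses plasmid in buffer, so no tick extract enters any well and that problem cannot arise.
2. Prepare one fresh dilution series for both lots, so that differences in template preparation are not mistaken for differences between mixes.
3. Run both lots on the same plate with no-template controls, using extra replicates at the lowest levels. Wells receiving only a few copies sometimes fail by chance.
4. Compare Cq, efficiency and the fraction of wells detected for each target. Read blank wells at the bottom of the series as the ordinary detection limit. Repeating them at 2 µl would only supply fewer copies.
5. Accept the new lot if its controls are clean and it matches the current one within the lab's tolerances. Otherwise, repeat the comparison and reject the lot if it falls short again.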